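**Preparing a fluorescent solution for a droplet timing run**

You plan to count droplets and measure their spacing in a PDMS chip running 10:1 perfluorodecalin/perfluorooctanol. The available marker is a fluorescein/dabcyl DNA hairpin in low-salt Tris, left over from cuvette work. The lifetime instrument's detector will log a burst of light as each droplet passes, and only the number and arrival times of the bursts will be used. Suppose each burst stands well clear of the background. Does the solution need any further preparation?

**Action:** Use the solution as it is.

**When the buffer matters:** Low salt distorts this hairpin's fluorescence decay in droplets carried by perfluorodecalin/perfluorooctanol, even though it leaves the cuvette decay unchanged. That is a problem when fitted lifetimes or amplitudes are taken as evidence about the DNA, because an effect of the droplets can be mistaken for the molecule's own behaviour. Such measurements call for 150 mM NaCl in every aqueous inlet, which removes the distortion.

**Why this run is unaffected:** Here the hairpin serves only to show that a droplet is passing. You are not interpreting any lifetime or decay amplitude, and the bursts are easy to see. A change in the shape of the nanosecond decay does not alter how many droplets go by or when they arrive, so reformulating would add nothing to the result.

**Procedure:** Let the flow settle, set a detection threshold between the background and the bursts, and log each arrival. Calculate droplet frequency as the count divided by the elapsed time. Keep the low-salt buffer and start the run.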